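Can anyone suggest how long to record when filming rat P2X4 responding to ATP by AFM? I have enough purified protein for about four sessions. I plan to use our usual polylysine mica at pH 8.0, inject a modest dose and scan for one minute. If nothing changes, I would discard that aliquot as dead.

You could throw away good protein that way. Mounted as you describe, P2X4 can take minutes and a lot of ATP to change shape, so an uneventful minute does not show that it is dead. The coating might hold the subunits too tightly or attract ATP, though pH and the way ATP arrives could account for much of the delay.

To get a response in seconds, leave the coating off. Soak the mica in 1 M KCl with 10 mM Tris-HCl, pH 8.0, for half an hour at room temperature. Deposit and scan the channel in 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl, leaving out calcium so the lobes spread widely. Add 200 µM caged ATP, take baseline frames and flash UV without stopping the scan. Do a run with UV alone, too.

Plenty of particles will wander. Two frames per second, with ten similarly oriented particles averaged per time point, is workable, provided you also look at individual particles and averages without imposed symmetry. Spend your four sessions on this setup, and save polylysine for counting particles.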